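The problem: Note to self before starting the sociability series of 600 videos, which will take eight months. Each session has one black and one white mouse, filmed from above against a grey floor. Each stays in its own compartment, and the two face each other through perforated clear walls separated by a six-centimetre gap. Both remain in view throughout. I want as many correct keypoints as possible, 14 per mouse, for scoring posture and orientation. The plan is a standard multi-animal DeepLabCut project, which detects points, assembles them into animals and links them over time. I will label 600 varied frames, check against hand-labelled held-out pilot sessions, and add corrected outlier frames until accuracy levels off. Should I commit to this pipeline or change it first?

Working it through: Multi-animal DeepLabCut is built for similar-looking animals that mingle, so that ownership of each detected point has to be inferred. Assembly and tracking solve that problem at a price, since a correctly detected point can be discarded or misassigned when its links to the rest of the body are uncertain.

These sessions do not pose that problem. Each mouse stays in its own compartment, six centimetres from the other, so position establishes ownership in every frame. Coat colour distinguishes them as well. Identity swaps should therefore be rare, and the remaining question is whether anything else would make the links uncertain. The main source of that uncertainty is contact, when two sets of body parts occupy the same patch of image and compete for the same connections. The six-centimetre gap rules this out. Each mouse presents one isolated cluster of points, and because both remain in view, the tracker has two continuous paths that never meet. These are easy conditions for assembly and linking, so their price should be small.

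Rearing, curling and pressing against the wall can still hide a landmark, but they would do so under any project type. Varied training frames and corrected outliers are the usual remedy for difficult postures, as they are for reflections, and both are already in the plan. The grey floor should show both coats clearly, and the hand-labelled held-out sessions will measure performance before the series depends on it.

The pipeline can be expected to work well and should go ahead as written. Include some rearing and wall-facing postures of each mouse among the 600 frames, check against the pilot sessions, and add corrected outliers until accuracy levels off.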